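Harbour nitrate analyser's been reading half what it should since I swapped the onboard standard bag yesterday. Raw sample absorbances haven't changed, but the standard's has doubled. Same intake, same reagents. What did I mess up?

The new standard is almost certainly twice the concentration the analyser thinks it is. It divides sample absorbance by standard absorbance, so every result halves.

Compare the bag's label with the configured value. If they differ, enter the correct concentration or fit the right bag. If they match, suspect a preparation error, such as double the stock or half the final volume. Confirm by running an independent standard, or the old bag, as a sample, which should also read half. Replace a wrongly made bag rather than guessing its strength.

Your data since the swap are recoverable. Multiply them by the verified standard concentration divided by the configured one, which should be about two.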